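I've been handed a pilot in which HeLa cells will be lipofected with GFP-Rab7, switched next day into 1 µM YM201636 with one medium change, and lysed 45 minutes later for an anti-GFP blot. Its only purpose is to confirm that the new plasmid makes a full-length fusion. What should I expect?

One treatment follows another in the same dish, so leftovers of the first will meet the second and could change how much stays dissolved. YM201636 has been seen to precipitate readily with transfection reagents, for unknown reasons, and it may well do so here. If I were measuring inhibition, I'd wash at least three times with complete medium first, and I wouldn't accept vacuoles as proof of a full dose.

But lost drug can only mislead me if the answer depends on the dose. The fusion's length is set by the plasmid, and most of the protein will be made before dosing. A correct construct should give a band near 50 kDa however much inhibitor dissolves. I'll keep the single medium change.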